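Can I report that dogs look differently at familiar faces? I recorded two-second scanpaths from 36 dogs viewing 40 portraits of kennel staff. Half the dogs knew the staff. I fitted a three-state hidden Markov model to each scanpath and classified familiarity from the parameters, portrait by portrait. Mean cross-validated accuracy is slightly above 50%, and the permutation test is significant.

**Best answer:** Not yet. Those fits began from random values, and another seed can erase significance, even after averaging over 40 portraits. Your permutation test reused one set of fits, so it cannot show this.

List at least ten seeds in advance. Under each, refit every model and redo the classification and permutation test. Confirm that shuffled labels score near 50%, and look for leakage if they score much higher. Publish every seed's accuracy, shuffled accuracy and p-value, without picking a favourite. If only some are significant, describe the familiarity result as fragile.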